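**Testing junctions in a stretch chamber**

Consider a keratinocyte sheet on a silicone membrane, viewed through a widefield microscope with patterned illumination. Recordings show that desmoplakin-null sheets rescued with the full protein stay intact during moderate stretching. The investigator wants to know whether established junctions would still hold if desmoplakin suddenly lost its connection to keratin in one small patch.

Gaps appear when the load on a junction exceeds what its remaining connections can bear. An intact sheet may therefore reflect failed release, rapid rebinding or insufficient load.

Photocleavable PhoCl and PhoCl2c leave the first possibility open, because tension does not ensure prompt separation. Use noncovalent AsLOV2-Zdk2, which bears 11 to 16 pN for roughly one to three minutes in darkness. Choose V416L, whose slow rebinding keeps links open between pulses.

Split desmoplakin at an insertion-tolerant site into N-terminal fragment–mCherry–AsLOV2 and Zdk2–YPet–C-terminal fragment. Verify that null cells are rescued only by both together. Follow the colors at 514 and 561 nm, avoiding 488 nm, and pulse the patch at 458 nm, starting near 3 mW/cm². Scanner timings may not transfer to widefield illumination, so shorten the intervals if release is weak. An identically illuminated, light-insensitive AsLOV2 control must remain unaffected.

Finally, illuminate both at rest and during stretch. Expect junctions to break only under pulling, so never judge the linkage dispensable from resting sheets.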